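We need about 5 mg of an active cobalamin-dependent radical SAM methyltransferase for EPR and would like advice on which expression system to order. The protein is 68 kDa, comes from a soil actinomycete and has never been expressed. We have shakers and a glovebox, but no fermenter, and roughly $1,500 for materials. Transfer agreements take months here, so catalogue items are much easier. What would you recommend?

I'd order BL21(DE3) and a codon-optimized gene in a kanamycin-resistant pET vector with a cleavable His-SUMO tag, and build your own cobalamin uptake plasmid. These enzymes are often insoluble or inactive because E. coli imports too little B12, and coexpressing btuCEDFB is the best established remedy. The usual plasmid, pBAD42-BtuCEDFB, would probably need a transfer agreement, as do Addgene orders.

Instead, amplify btuCED, btuF and btuB from K-12 DNA and assemble them, with good ribosome binding sites, in a compatible catalogue vector. Use pCDFDuet-1 as the backbone, replacing its T7 cassettes with araC and the arabinose promoter so uptake can start first. Allow roughly $500 for the gene, $500 for cloning and sequencing, and the rest for media, cofactors and resin.

Grow with 5 µM hydroxocobalamin and add 0.2% arabinose at OD 0.3. At OD 0.7, add 0.2 mM IPTG, 0.1 mM ferrous iron and 0.2 mM cysteine, then shake gently overnight at 18 °C. Compare soluble yield in 50 mL cultures with and without arabinose before scaling up, and plan on 6 to 12 L.

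Lyse and purify in the glovebox under dim light, with 10% glycerol. Measure iron and cobalamin, reconstitute whichever is low, and desalt well, since stray iron complicates EPR. Confirm methylated product by LC-MS if you know the substrate, trying titanium(III) citrate as reductant.

While you build the helper, try M9 with ethanolamine and hydroxocobalamin, which encourages B12 uptake without another plasmid. If cluster loading stays poor, add the isc or suf operon. If the protein stays insoluble, try a close homologue or Streptomyces lividans.

Check your target amount too: 5 mg is about 74 nmol, enough for just one 250 µL EPR sample at 300 µM, or three at 100 µM.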